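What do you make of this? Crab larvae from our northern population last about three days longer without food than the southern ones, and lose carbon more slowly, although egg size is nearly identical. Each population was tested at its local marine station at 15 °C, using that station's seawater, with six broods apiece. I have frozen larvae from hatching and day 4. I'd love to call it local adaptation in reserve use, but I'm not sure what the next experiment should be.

It's promising, but population is confounded with station, so I'd next test both populations in one lab, in the same water.

There are three explanations to separate, in this order:

1. The conditions differed. Bacteria, small plankton or dissolved organics can subsidize "starved" larvae, and one degree shifts metabolism by roughly 7 to 10%. Split at least six broods per population among both stations' waters and artificial seawater, at matched salinity and 15 °C. Keep larvae individually, change water daily and score survival blind. Filter to 0.2 µm, adding the original treatment if it was coarser. If the gap follows the water, it's environmental.
2. Mothers provisioned differently, since equal egg size needn't mean equal energy. Check this now by measuring dry mass, carbon, nitrogen and, if material allows, lipid per larva in your frozen samples, all in one run. More lipid at hatching suggests provisioning, while equal starts with smaller losses suggest lower expenditure or outside food.
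3. Northern larvae really spend less. If the gap persists in common water, measure respiration, ideally at both home temperatures.

Treat brood as the replicate, and hold egg-bearing females together from as early as possible. Local adaptation needs evidence of inheritance, ideally from a lab-reared generation, and of an advantage at home. Until then, a gap that persists is a population difference in starvation resistance.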